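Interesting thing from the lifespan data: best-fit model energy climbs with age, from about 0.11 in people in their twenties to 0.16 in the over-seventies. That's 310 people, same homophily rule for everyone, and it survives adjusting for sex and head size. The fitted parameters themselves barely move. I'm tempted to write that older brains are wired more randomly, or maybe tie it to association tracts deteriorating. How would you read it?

I would read it as the homophily model describing older connectomes less well, with no clear shift in the best-fitting rule. Higher energy doesn't establish randomness, since a highly ordered network can also fit badly, and it doesn't point to any particular tract. It is especially weak evidence about long association tracts, because energy mainly reflects short-range structure and the model places few long edges correctly even when it scores well.

My first suspects are density and head motion, which often change with age and aren't covered by your adjustments. Refit at a common edge count, adjust for motion, and see whether the slope holds in the stillest participants. Then check which energy component rises (degree, clustering, betweenness or edge length), since the usual energy reports only the worst of them. If it is clustering, look at short edges first.

If the effect survives, both ideas are testable. Randomness predicts that older networks sit closer to rewired nulls matched for degree and edge length. For tract deterioration, test the number and strength of long association connections (over roughly 90 mm) against age directly, then see whether removing them from young networks reproduces the rise better than removing other edges of similar length. They could deteriorate without explaining the rise. Check white matter hyperintensity burden too, if you have it, as lesions can disrupt tracking even where fibres survive. Fitting distance-only and degree-based rules would show whether another rule suits older people better.

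For now, I would write, "Model fit was poorer in older participants, while estimated wiring parameters varied little with age." That is compatible with later changes to a normally developed network, though showing it would take longitudinal data.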